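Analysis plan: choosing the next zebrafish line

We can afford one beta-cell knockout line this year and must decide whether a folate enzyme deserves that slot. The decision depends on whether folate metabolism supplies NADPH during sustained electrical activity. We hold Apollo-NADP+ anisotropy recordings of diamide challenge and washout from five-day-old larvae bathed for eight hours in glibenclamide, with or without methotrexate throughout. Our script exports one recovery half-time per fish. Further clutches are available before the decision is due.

The existing recordings cannot justify dropping the folate candidate. Prolonged methotrexate can inhibit NAD kinase as well as folate cycling, and may prevent the stress-induced growth of the NADP+ pool. With no extra NADP+ to leave oxidised, treated fish can resemble controls. We will therefore base the decision on new larvae, inhibited after they have adapted.

**Treatment.** Stressed fish will receive 20 µM glibenclamide for the full eight hours. The deciding comparison is 50 µM methotrexate against vehicle, added at hour seven, with starts staggered. We will also run eight-hour co-treatment, unstressed fish with and without methotrexate, and a final hour of 200 µM UK5099 as the control for slowed recovery. Groups will contain 10 to 15 fish, and a pilot will estimate the deficit.

**Recording.** Each trace will comprise five minutes of baseline, five in 10 mM diamide and ten of washout. We will first verify that oxidation levels off and unstressed fish recover in roughly five minutes.

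**Outcomes.** Phases will be fitted separately with the final level left free. The primary outcome is the anisotropy difference r(20 min) − r(5 min). The secondary outcome is the time to half of each fish's own recovery. Our current export is insufficient because folate inhibition is expected to make recovery incomplete at a similar rate.

**Quality checks.** We will compare absolute baselines and the depth and speed of oxidation, and require a flat signal from an unresponsive sensor variant.

**Decision.** The folate candidate advances if late methotrexate lowers the plateau relative to vehicle in stressed fish, without a comparable effect in unstressed fish. A null result under co-treatment will not count against it. Because the evidence is pharmacological, we will seek confirmation with LY345899 before committing. Any claim about NAD kinase will await direct measurement of NADP pools.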